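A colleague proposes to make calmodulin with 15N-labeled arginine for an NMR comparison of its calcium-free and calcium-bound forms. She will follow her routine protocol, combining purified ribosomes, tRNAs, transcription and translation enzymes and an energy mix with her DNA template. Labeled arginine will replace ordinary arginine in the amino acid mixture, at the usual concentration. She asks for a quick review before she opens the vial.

The plan is sound. I would question a modest dose in living cells, since ubiquitin expressed in BL21(DE3) in M9 labels poorly up to about 40 mg/L and well at 80–120 mg/L. Findings vary by lab, so that route calls for the higher dose and an incorporation check. Her purified mixture, though, neither synthesizes nor degrades arginine, and all the arginine she supplies is labeled. The label therefore reaches the protein undiluted, and more would not improve enrichment. She should run the reaction at the usual concentration.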